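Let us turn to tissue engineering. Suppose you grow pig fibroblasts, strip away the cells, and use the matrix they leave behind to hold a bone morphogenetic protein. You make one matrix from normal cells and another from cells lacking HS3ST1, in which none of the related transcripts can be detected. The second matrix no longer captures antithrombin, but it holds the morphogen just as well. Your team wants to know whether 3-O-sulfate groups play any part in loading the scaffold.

A quick report would say that they play no part, and would thereby dismiss something you may never have removed. Antithrombin needs a particular arrangement of sulfates. You can eliminate that arrangement and keep perhaps three-quarters of the measurable 3-O-sulfated material, even with no other transcript in sight. That proportion rests on slender evidence, so find out what it is in your own matrix.

Digest both matrices with protease, add a carbon-13 recovery standard, isolate the heparan sulfate by anion exchange, and desalt. Spike in labeled oligosaccharides representing several 3-O-sulfated motifs. Cut with heparin lyases I and II, add labeled disaccharides, tag with 2-aminoacridone, and run LC-MS/MS. Above all, count the tetrasaccharides, because that is where many 3-O-sulfates end up. For every species, divide the native peak area by the labeled one and multiply by the amount you spiked.

Now compare the matrices, species by species. Whatever vanished is unnecessary for loading. Whatever stayed, or lay outside your panel of standards, could still be holding your protein.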